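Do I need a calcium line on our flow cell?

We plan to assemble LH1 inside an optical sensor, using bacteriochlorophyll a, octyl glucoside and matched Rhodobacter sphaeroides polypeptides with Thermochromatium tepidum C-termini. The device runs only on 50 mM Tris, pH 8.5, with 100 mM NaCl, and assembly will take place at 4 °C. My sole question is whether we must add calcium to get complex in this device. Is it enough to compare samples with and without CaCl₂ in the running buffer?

Best answer: Yes, that is the right comparison.

Salt causes confusion when someone wants to know whether this chimera is capable of assembling without calcium at all. It does so weakly near 0.02 M ionic strength, yet can show nothing near 0.06 M, so a salty test can make an enhancer look indispensable. That question calls for low salt.

Your buffer, however, is fixed, and you only need to know what happens in it. If calcium-free assembly fails at your ionic strength of about 0.11 M, that failure is exactly the information you want. Success in a buffer the device cannot use would not change your plumbing.

1. Make up the running buffer exactly as the device will receive it. It contains no phosphate to precipitate the calcium.
2. Combine your chimeric α and β chains with pigment in that buffer at 0.9% octyl glucoside. Use the protein concentration intended for the sensor, and do not substitute wild type, whose behaviour would not settle the matter.
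3. Dilute with the same buffer to 0.75% and then 0.64% detergent, following B820 subunit formation by absorbance.
4. Split the mixture. Bring one half to 5 mM CaCl₂ with about 5 µL of 1.0 M stock per mL, and give the other the same volume of water.
5. Hold both at 4 °C for as long as the device will allow, then compare their near-infrared LH1 bands.
6. Repeat with a fresh mixture, and check that the yield is enough for the sensor, since it may be low even with calcium.

Describe the outcome as applying to your running buffer. If neither sample gives enough complex, adding 5 mM calcium is not sufficient for this design. If the calcium-free sample gives enough, leave the line out. If only the calcium sample does, install it.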